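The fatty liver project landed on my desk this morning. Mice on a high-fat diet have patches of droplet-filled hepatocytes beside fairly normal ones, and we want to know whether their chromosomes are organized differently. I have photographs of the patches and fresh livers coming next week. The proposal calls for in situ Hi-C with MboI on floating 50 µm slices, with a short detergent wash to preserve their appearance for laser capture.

This proposal protects the slices at the expense of the digest. Floating exposes both surfaces, yet 50 µm is still about five times too thick for MboI to work well. My first decision is therefore to set the vibratome to 10 µm or slightly less.

Will they fall apart? Ordinary liver holds up after 4 h in 1% paraformaldehyde at 17°C, whereas under 3 h leaves it too soft to cut. It even withstands 1.2% SDS at 65°C for an hour, so I will put that treatment between lysis and the Triton quench in place of the short wash. I will allow a night for digestion, 2 h for biotin labeling and 8 h for ligation.

I cannot assume fatty tissue behaves identically. One spare block will go to a thickness series with MboI, where I hope to see long DNA become a smear and then reassemble with ligase. Micrococcal nuclease would flatter the thick slices, so it cannot substitute. Afterward I will gather upward of 600 nuclear profiles from each patch type per mouse.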